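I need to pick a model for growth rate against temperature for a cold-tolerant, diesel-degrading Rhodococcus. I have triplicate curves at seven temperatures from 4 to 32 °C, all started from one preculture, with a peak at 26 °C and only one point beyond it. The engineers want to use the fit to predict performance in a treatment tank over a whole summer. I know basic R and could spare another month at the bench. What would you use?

I would use Rosso's cardinal temperature model with inflection. Its four parameters are the minimum, optimum and maximum temperatures and the peak growth rate, all of which engineers can use directly. Fit it with nlsLM from minpack.lm, starting near minus 5, 26 and 35 °C and your highest rate. The full Ratkowsky model is a good cross-check, and its simple square-root form is enough if the tank stays below about 22 °C.

Your data limit you more than the model does. One point above the peak barely constrains the decline, and triplicates from one preculture understate the uncertainty. Spend two or three weeks on three independent precultures at 24, 26, 28, 30, 32 and 34 °C, plus two cooler temperatures to link with the old data.

A cold-adapted strain can start fastest at a temperature it cannot sustain, though yours may be fine. If the tank will run near or above your peak, carry the 24 to 30 °C cultures and a cooler control through at least three passages, transferring at a fixed density and dilution. Fit only rates that have stabilized.

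Use the remaining time to measure diesel removal in tank water at low, typical and peak summer temperatures, with killed controls for evaporation and sorption. Removal may be limited by oxygen, nutrients or diesel availability, so growth rate alone can overpredict performance. If the tank could exceed 30 °C, also test recovery after a hot afternoon.

For the forecast, calculate rates from hourly tank temperatures, since a summer average hides the steep losses above the optimum. Give the engineers intervals that include variation between precultures, and flag any hours outside your tested range.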